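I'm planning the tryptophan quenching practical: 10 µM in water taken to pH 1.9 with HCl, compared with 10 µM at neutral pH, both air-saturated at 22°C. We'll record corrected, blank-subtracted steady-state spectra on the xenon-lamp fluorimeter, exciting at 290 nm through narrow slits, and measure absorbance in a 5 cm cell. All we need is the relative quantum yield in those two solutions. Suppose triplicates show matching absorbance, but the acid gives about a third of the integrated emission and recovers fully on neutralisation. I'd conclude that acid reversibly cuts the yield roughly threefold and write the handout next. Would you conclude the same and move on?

A relative quantum yield is the ratio of integrated emissions, adjusted for the light absorbed and the refractive index. Here the absorbances match and both solvents are essentially water, so the emission ratio should give the yield ratio directly.

Is the absorbance match meaningful at such a low concentration? At 290 nm, 10 µM tryptophan absorbs roughly 0.04 per centimetre, giving about 0.2 in the 5 cm cell, which is comfortably measurable. In an ordinary fluorescence cuvette, the inner-filter effect will be small and the same for both samples. Narrow slits limit error from exciting on the sloping edge of the band, blank subtraction removes the water Raman peak, and integrating corrected spectra accommodates any shift in emission.

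Could something other than acidity explain the loss? Photobleaching or decomposition would not reverse on neutralisation. The HCl introduces about 13 mM chloride, but that is still present after neutralisation, so full recovery rules it out as the cause. Temperature is matched, and so little acid will barely alter oxygen solubility. Modest drift in the neutral sample's pH is also harmless, because tryptophan's yield is nearly flat across that region.

The size of the effect makes chemical sense. With a carboxyl pKa near 2.4, about three quarters of the molecules have a protonated carboxyl group at pH 1.9, making it a better acceptor for electron transfer from the excited indole. Direct quenching by protons may contribute too.

Does it matter that steady-state spectra cannot separate those routes, or that the acid solution contains two protonation states? It would if you were assigning a mechanism or a yield to one species. Your claim concerns photons emitted per photon absorbed by each solution, and that ratio holds whichever route removes the excitation. Lifetimes or a full titration would answer a different question.

On those results, I would also conclude that acidifying to pH 1.9 reversibly lowers the yield roughly threefold under your conditions. Go on and write the handout.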